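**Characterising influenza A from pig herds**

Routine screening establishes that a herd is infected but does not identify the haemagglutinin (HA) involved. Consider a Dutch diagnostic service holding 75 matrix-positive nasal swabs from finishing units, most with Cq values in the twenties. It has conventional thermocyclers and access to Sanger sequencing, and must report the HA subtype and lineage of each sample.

Yield depends heavily on matching primers to the host's viruses. Broad HA primers whose validation was mainly avian may produce sequence from only a small minority of European swine swabs. Neither high viral load nor a short product guarantees success.

Use a mixture of lineage-matched pairs instead. Align contemporary regional sequences for each of avian-like H1, human-like H1, pandemic H1 and H3. From each alignment, select primers enclosing 180–230 bases at the cleavage site, limiting degeneracy and favouring exact 3′ matches.

Combine them at 0.2 µM each in one-step RT-PCR. Incubate at 48°C for 30 minutes and 94°C for 2 minutes. Follow with 45 cycles of 94°C for 30 seconds, 55°C for 30 seconds and 68°C for 40 seconds, ending with 2 minutes at 68°C. Adjust enzyme-specific steps to the kit. Sequence gel-purified products and identify them against references.

Roughly three quarters of swabs may ultimately be typed, although few above Cq 30. The evidence base is small, so confirm performance locally for every lineage. Where labels alone suffice, run lineage-specific multiplex RT-qPCR first and sequence its failures.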